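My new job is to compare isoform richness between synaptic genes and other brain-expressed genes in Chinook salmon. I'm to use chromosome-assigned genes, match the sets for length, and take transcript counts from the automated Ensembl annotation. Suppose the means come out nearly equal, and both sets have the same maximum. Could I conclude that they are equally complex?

A maximum shared by two different groups might belong to the method of counting. When a method saturates, whatever lies beyond its limit disappears, so unequal groups can give similar averages.

The annotation could be doing that here, hiding extra synaptic isoforms and handing me a false equivalence. Atlantic salmon tops out at ten transcripts per gene in release 112, probably a processing limit, although that proves nothing about Chinook.

Before interpreting anything, I'll tabulate the unfiltered annotation and see whether it ends abruptly at that same maximum. If so, genes there have "that many or more". I'll compare the fractions at the ceiling separately and recalculate both means without them. Even if those means agree, I can claim only similar annotated counts among genes below the ceiling.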